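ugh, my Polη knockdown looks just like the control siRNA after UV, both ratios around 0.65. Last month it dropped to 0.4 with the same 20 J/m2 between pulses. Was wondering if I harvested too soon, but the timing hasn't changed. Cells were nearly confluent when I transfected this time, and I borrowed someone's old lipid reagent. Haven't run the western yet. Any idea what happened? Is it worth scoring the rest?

Most likely the knockdown failed. Nearly confluent cells often transfect poorly, and old lipid could have made that worse. A ratio of 0.65 in both suggests the UV worked, assuming your unirradiated ratio is near 1, and unchanged timing makes an early harvest unlikely.

Pause the scoring and run the western, with last month's lysate alongside if you have any. If Polη is still there, skip the remaining slides. If it's clearly depleted, by around 80% or more, score them blind and check the unirradiated controls, because crowding may have changed replication enough to blunt the difference. Should the antibody be inconclusive, POLH qPCR is a reasonable fallback.

Next time, transfect at 30 to 50% confluence with fresh lipid and a fresh siRNA aliquot, using last month's concentration (typically 10 to 25 nM). Label 48 to 72 hours later, splitting the day before if needed so the cells are at about 50 to 70%. Remove the medium fully before irradiating, as it absorbs UV-C. If depletion is still weak, try reverse transfection or a second round after 24 hours.

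Harvest a parallel well for the western on labeling day, and leave the fixed slides in the fridge until you've seen the blot. That way a bad transfection costs you no antibody or tracing time on fibers.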